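## What goes wrong

Differencing annual L-band radar mosaics of seasonally dry woodland can reveal stripes along satellite paths, often subtle, that mimic biomass change. Successive sensors can also differ by about 1 dB (roughly 25% in power) over stable tree cover. Bench experience is that soil moisture and rainfall do not fully explain discrepancies between sensors, so moisture correction alone can leave false change.

These comparisons are not like-for-like, because season, weather and vegetation also differ between images. Soil and vegetation moisture likely contribute to stripes. Provider adjustments possibly obscure that signal, but sensor differences or poor moisture estimates could also be responsible.

Your best bet is to cross-calibrate, then downweight anomalous years in multi-year composites. This screening is workable, but not shown to beat moisture correction or plain averaging.

## Build the composites

Consider dropping years with widespread striping. Cross-calibrate at stable sites, excluding steep slopes and wetlands. Any real average growth there disappears with the offset.

Aggregate backscatter to one hectare. For every early–late year pair, calculate annual percentage change in linear power as 100 × (late − early) / (early × years elapsed). Four years per period give 16 pairs.

Within a window 240 km across track by 90 km along track, split each change map into segments by days between acquisitions. Calculate each segment's first and third quartiles of change, and the fraction of wooded pixels (above 10 Mg C/ha) exceeding the median change across all pairs. Flag segments with any statistic outside its 10th–90th percentile range across that window's segments and pairs.

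Shift the window by one-third and repeat. Mask an area from a pair when more than half its windows flag it.

Average each period at full resolution, first trying each year's number of surviving pairs as its weight. Weight acquisition dates likewise, convert to biomass, subtract, and divide by each pixel's interval.

## Check before reporting change

Anyone screening should confirm that path edges fade, known clearings remain, and held-out stable sites change less than with plain averaging. If you already use moisture correction, keep it if it reduces stripes and false change at those sites.

## How far it holds

This applies to JAXA's ALOS and ALOS-2 mosaics of southern African woodland; check before relying on it elsewhere. Moisture correction is workable within the older sensor's record, excluding areas with very large moisture differences. Composites can miss disturbances lasting one or two years, screening misses bias shared by a whole period, and backscatter saturates around 50–75 Mg C/ha.

By default, cross-calibrate, screen several years per period, and inspect path edges before interpreting change.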